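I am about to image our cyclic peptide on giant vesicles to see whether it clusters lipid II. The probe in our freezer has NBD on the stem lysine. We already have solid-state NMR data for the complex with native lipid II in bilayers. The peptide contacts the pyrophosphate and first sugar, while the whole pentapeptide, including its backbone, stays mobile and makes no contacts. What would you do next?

Lysine-labelled lipid II is the standard choice, and its weakness is that it can conceal clustering by ligands that engage the stem. A micelle model or a mobile side chain would not exclude that risk. Your data, however, come from bilayers and show that the entire stem is free, backbone included, so use your freezer stock. Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose, add them to peptide in 300 mM glucose on BSA-coated slides, and excite at 488 nm. Score patches against untreated vesicles.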